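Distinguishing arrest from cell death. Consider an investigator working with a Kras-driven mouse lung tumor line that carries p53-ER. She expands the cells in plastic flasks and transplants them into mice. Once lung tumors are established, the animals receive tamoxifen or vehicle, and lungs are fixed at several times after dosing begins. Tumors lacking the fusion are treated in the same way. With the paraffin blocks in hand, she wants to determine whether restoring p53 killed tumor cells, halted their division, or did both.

Whenever this question is asked, it is worth establishing where the cells were when p53 became active. Activation in a monolayer can produce arrest alone in cells that would also undergo apoptosis in a tumor. Culture experiments should therefore measure death in 3D Matrigel, with monolayers for comparison. That effect has limited support and varies among laboratories, so readers working in culture should test both formats themselves.

Here, p53 was activated inside established tumors. The flasks served only to expand the cells, and the response took place in the very tissue the investigator wishes to describe. Routine histology is the right approach, and no gel culture is needed.

1. Cut neighboring sections from each block, and code the slides so that the scorer does not know the treatment.
2. Stain one with hematoxylin and eosin. Outline the tumors, mark necrotic regions and record grade, since high-grade tumors may respond more strongly.
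3. Perform TUNEL on the next, including a DNase-treated positive control and a control without enzyme. Because TUNEL can also label necrotic cells, stain another section for cleaved caspase-3.
4. Stain a further section for Ki67 to assess proliferation.
5. Sample fields systematically within non-necrotic tumor. For each marker, divide positive tumor cells by all tumor cells counted.
6. Summarize the values for each mouse, which is the independent unit, and compare tamoxifen with vehicle at each time. Use the tumors without the fusion to identify effects of tamoxifen itself.

Higher TUNEL and caspase indices together indicate apoptosis, while a lower Ki67 index supports arrest. The two responses can coexist. If proliferation falls and neither death marker rises, the investigator may report arrest without detectable apoptosis at the times sampled. In either case, the result can be read directly as a description of these tumors.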